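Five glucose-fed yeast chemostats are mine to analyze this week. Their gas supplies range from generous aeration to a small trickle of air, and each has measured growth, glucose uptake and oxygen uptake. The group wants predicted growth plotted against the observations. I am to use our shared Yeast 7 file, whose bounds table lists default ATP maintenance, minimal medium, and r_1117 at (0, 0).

The usual approach is to fix both uptakes and maximize growth, which can overpredict in Yeast 7 at high glucose-to-oxygen ratios. That happens through a loop requiring the unsupported mitochondrial aspartate transporter r_1117. Our file already holds that reaction at zero, so this loop cannot run, and the ordinary calculation is appropriate.

I will enter the measured uptakes as negative fluxes on r_1714 for glucose and r_1992 for oxygen, then maximize growth for each chemostat. I can make the requested plot directly and report its slope and residuals as usual.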